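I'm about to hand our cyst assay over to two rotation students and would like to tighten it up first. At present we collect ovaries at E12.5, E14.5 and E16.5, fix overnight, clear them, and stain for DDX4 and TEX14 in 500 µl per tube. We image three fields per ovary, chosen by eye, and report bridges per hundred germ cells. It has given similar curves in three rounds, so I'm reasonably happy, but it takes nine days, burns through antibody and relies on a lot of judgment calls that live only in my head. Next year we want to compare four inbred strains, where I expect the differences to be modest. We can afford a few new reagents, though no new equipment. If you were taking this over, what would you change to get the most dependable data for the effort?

I'd change the bridge marker and field selection first. TEX14 builds up after bridges form and can miss roughly half at E12.5, so even a reproducible curve mixes bridge number with maturation. Choosing by eye can also create a bias as large as your strain differences.

1. Add RacGAP1. With TEX14 hidden, count rings joining two germ cells in 3D, excluding stray midbodies. Then report the TEX14-positive fraction, including partial rings, separately for each age and strain.
2. Sample systematically from a random start, taking about six stacks along each ovary with fixed depth and settings.
3. Write a one-page scoring guide with images of accepted and rejected rings, including edge rules. Blind the files, and have both students score a training set until they agree within about 10%, then double-score a tenth of new stacks.
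4. Add a nuclear germ-cell marker such as TRA98, channels permitting, since touching DDX4 cells are hard to count.
5. Treat the litter as the replicate. Start with about six per strain and age, two embryos each, and refine that using your existing variance.
6. Mix strains within each batch, include a reference ovary, and record limb stage, since strains develop at different rates.
7. Try 100 to 150 µl in small sealed tubes at the same antibody concentration, and reserve one lot for the study.
8. Test two-hour fixation and shorter incubations against the current protocol using paired ovaries, adopting each only if counts hold at the center.

Then freeze the protocol and have each student run it from the written version alone. Every question they ask belongs in it.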